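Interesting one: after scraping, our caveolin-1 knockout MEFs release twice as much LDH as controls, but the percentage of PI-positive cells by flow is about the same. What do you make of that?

My first suspicion is that the worst-injured knockout cells never reach your flow gate. LDH reports leakage from every cell, including those torn to pieces, whereas percent PI-positive only describes cells intact enough to be pelleted and counted. Extra fragility would fit, since caveolae flatten to buffer membrane tension.

I'd consider these explanations, in order:

- More knockout cells disintegrate or get lost in washes and the debris gate. Look for extra low-scatter events in your existing files, then use counting beads in unwashed samples to measure how many PI-negative cells you recover per input cell.

- The knockouts suffer larger or more frequent wounds, or reseal more slowly, but close before PI arrives. Scrape in fluorescent 10 kDa dextran at about 1 mg/ml to mark wounded survivors, and add PI to separate aliquots at 0, 1, 2, 5 and 15 minutes. More positives at the start suggests fragility, while a slower decline suggests impaired repair. With toxin pores, partly resealed cells can also fall below a gate set between the peaks. That varies and may not apply to scraping, so overlay unscraped cells, and gate at their upper edge if the dim peak has shifted right.

- The knockout dishes simply contain more LDH, or leak more at rest. Independently derived MEF lines can differ in size, growth and metabolism. If you haven't already, subtract unscraped release and express the result as a percentage of each line's own Triton-lysed total.

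You can separate these in one experiment. Scrape equally confluent dishes in warm, serum-free buffer containing calcium, then split each suspension between LDH and flow, keeping an unwashed aliquot for counts and washing the one for dextran. Include an EGTA condition to show how many cells are wounded when repair is blocked. Spin the LDH samples promptly, because carried-over cells can inflate the reading. Have the same person scrape blind to genotype, as differences in adhesion change how hard the cells get torn.

I wouldn't call this a repair defect yet. If the difference survives normalization, confirm it by re-expressing caveolin-1, then use laser wounding with FM1-43 to test resealing independently of adhesion, or hypo-osmotic shock to test fragility.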